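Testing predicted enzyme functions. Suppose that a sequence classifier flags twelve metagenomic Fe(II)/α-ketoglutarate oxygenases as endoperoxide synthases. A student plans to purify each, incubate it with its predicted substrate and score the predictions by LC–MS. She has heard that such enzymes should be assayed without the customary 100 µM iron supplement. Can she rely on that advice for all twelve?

Keeping the supplement risks a false assignment: supplemented NvfI gives an isomer with its endoperoxide's exact mass. Omission reliably restores the endoperoxide for NvfI acting on asnovolin A, but these candidates might not share that sensitivity, and some could carry too little metal to work. She should purify without EDTA and compare retention times with and without 100 µM FeSO₄. One equivalent of iron may or may not revive an inactive protein. Wherever the paired reactions fail to match, she should base her verdict on the product characterised without the supplement.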